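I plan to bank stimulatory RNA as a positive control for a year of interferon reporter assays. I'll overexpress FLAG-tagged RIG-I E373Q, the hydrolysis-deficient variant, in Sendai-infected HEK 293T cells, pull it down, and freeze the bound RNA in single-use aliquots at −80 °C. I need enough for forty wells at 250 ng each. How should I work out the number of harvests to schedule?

Most people would worry about degradation, but your frozen single-use aliquots take care of storage. My concern is that you are collecting a rare molecule with a binder that cannot let go of common ones. Such binders tend to fill with whatever is plentiful. Something similar may explain why a mutant of the autophagy protein LC3 can reach membranes in cells lacking the lipid-linked form, yet barely does so when that rival is present.

Your limited supply is RIG-I, and the rival is host RNA, which it normally sheds by hydrolysing ATP. Scheduling by mass could leave you with forty useless aliquots.

E373Q brings down about three times as much RNA as wild type, but that RNA is essentially non-stimulatory, probably because host RNA has replaced the viral ligands. Don't count on tripling the dose to compensate. Switch to wild type, make one pilot harvest, and titrate down from 250 ng per well of a 24-well plate against an irrelevant-protein pulldown. Divide forty by the number of clearly active doses recovered, and round up.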